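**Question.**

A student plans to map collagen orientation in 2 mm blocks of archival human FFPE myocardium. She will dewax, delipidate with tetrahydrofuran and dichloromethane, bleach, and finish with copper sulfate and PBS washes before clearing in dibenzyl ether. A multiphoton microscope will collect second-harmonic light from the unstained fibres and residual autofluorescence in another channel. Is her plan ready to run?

**Model answer.** Incomplete clearing is the common concern, but these solvents suit blocks considerably thicker than hers. Her final bath resembles a riskier practice, in which a background quencher reaches an existing label and dims that too. Copper after immunolabeling can have this effect in cleared blocks, probably by acting on bound fluorophores. Labs' findings are mixed, so people using antibodies should apply copper first and check matched pieces.

That problem requires a fluorescent label, and she has none. Second-harmonic light arises from collagen's ordered structure and is not fluorescence, so there is no staining step for the copper to precede.

She can proceed as written, using 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness, then washing, clearing and imaging normally.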